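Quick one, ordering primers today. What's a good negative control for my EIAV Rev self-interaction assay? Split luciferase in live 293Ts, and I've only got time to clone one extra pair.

I would make EIAV Rev L95D with an SV40 NLS (PKKKRKV) at Rev's C-terminus, fused to each luciferase half with the same linkers and orientations as your wild-type pair. L95D strongly impairs self-association but also disrupts nuclear localization, so without the NLS a low signal in live cells could partly reflect location. E109K localizes normally but retains some self-association, making it a weaker negative. Mutating both partners should give the clearest drop, and you can also mix mutant with wild type at no extra cloning cost. L95D may disturb local folding too, so treat it as a negative control rather than proof of a specific contact.

One mutagenic primer pair will put L95D in both plasmids, provided it anneals entirely within Rev. Order primers for the NLS insertion too, keeping it in frame before any downstream linker or stop codon. Before ordering, locate the leucine by alignment to Wyoming strain Rev, since strains, tags and truncations shift the count. For back-to-back PCR mutagenesis, allow about 20 annealing bases per primer, then phosphorylate, ligate and treat with DpnI. Sequence the whole fusion afterwards.

For the first run, try about 5, 15 and 50 ng of each plasmid per well of a 96-well plate, with total DNA constant, and read triplicates at around 24 hours. Use the lowest dose that gives a solid wild-type signal, because overexpression drives nonspecific complementation. Blot parallel wells, as a poorly expressed mutant will look like a convincing negative. Stain a few too, since the NLS restores localization only partly. If L95D-NLS still gives substantial signal at low doses, residual association or proximity on shared RNA may be contributing.

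If L95D is itself one of the mutants you are testing, spend the cloning on an unrelated, monomeric protein such as NLS-tagged mCherry on each half instead. Pairing those with wild-type Rev gives an independent estimate of nuclear background. Either way, include any unrelated fusion already in the freezer, such as the HaloTag control if you use NanoBiT. Unfused luciferase halves are a weaker choice because their abundance and location can differ greatly from those of the fusions.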